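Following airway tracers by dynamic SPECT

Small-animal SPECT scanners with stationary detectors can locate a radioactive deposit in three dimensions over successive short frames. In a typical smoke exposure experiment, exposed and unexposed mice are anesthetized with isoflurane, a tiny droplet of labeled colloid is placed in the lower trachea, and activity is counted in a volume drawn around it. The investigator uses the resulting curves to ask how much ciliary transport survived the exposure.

Euthanize each mouse immediately before depositing the tracer. Use a ketamine/xylazine overdose, confirm death, and keep the intact body horizontal at 37°C on the scanner bed. Begin acquisition within about 30 seconds of deposition and continue for 15 minutes. Healthy cilia go on transporting under these conditions, while clearance without working cilia falls to about zero.

The reason is that no scanner, however fine its resolution, removes the effect of exhaled air on mucus. Quiet breathing can maintain about half of normal clearance after ciliated cells are lost, and more when cilia are present but immotile. Giving both groups the same anesthetic does not cancel this effect. Nor does subtracting a baseline, because airflow takes over when cilia fail and otherwise adds little.

Convert counts to percent cleared with 100 × (1 − remaining/initial), fit approximately the first five minutes, and report 100 × exposed slope/unexposed slope.

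Support for this approach is mixed and concerns small deposits in proximal airways. Validate it locally by checking that euthanized controls approach live rates and euthanized mice with immotile cilia barely clear.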